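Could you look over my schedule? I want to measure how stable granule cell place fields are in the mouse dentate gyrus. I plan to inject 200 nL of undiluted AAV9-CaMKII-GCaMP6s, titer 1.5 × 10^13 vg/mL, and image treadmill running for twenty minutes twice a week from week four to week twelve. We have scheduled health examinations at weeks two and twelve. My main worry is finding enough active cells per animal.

Put seizure risk ahead of cell yield. That much GCaMP6s in granule cells can make mice epileptic, as can jGCaMP8s. Generalized seizures typically cluster at weeks 6–8, sometimes earlier with implants, and then subside, so both examinations could look normal.

Switch to GCaMP6f, which seldom causes them. Test several dilutions for twelve weeks with your implant, and keep the weakest that gives usable signals. Give pilot mice and GFP controls 24–48 hours of video, EEG and EMG every week, because short imaging sessions miss seizures. The evidence is thin, so verify your own preparation.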